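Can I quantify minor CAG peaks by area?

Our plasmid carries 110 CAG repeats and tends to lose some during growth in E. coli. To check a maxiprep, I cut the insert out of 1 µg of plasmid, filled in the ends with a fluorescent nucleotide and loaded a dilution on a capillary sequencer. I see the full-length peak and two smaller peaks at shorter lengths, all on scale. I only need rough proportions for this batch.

The usual first move is to divide each peak's area by the summed insert area, and that is right here. Minor peaks need independent replicate reactions when they come from PCR of long, heterogeneous repeats, where they can shift between tubes, possibly because few templates amplify.

You labeled restriction fragments directly, so your signal comes from a vast number of original molecules with no amplification step. Confirm complete digestion, subtract the baseline and integrate the three peaks. End labeling makes area roughly proportional to molecule number, so report those fractions as approximate batch composition.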